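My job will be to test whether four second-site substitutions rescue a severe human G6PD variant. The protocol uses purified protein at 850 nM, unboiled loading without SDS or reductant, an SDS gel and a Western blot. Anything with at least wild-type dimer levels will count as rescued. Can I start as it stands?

This defines recovery by quantity. Parts can be plentiful but wrongly arranged, so such definitions declare victory too soon. Restoring cholesterol to depleted red cells can bring back the total without restoring their flexibility. My dimer total could similarly certify a rescue that never happened.

Even the unrescued parent might pass. Wild type runs about 70% monomer, while impaired structural NADP+ binding can yield a persistent, dysfunctional dimer, probably distorted, that lags on the gel. Other groups' results are mixed, so I'll check with the parent and K403Q beside wild type.

I'll measure top, middle and bottom dimer and monomer as fractions of their sum, in three runs. Excess top dimer will suggest a continuing defect, and I'll claim rescue only when specific activity recovers.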